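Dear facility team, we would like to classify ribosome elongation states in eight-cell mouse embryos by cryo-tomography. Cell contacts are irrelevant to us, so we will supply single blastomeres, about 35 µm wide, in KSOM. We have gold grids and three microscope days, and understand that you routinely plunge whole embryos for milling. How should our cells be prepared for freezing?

Your samples are less than half the width of our usual ones, which makes us wary of simply reusing our routine. Where an additive prevents damage at some expense to signal, an easier specimen may pay the full price for protection it doesn't need. Inspection for damage will show nothing amiss.

Our whole embryos receive 7.5% each of DMSO and ethylene glycol. Your cells probably shed heat faster, and the unnecessary solute would narrow the contrast between ribosomes and their surroundings. We suspect that similar states would then merge in classification, leaving you to report too few.

Please plan on 2.33% of each, which reliably vitrifies these blastomeres. At 1.75%, vitrification is incomplete. Equilibrate for 3 minutes at 1.75% and then 3 minutes at 2.33%, both in KSOM. We will spread the cells well apart in 2–3 µL, blot for about 6 seconds at 25°C and 95% humidity, and plunge into ethane. Bring spare embryos so that we can try slightly stronger and weaker solutions on our instrument, and use the weakest that vitrifies dependably for your three days.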